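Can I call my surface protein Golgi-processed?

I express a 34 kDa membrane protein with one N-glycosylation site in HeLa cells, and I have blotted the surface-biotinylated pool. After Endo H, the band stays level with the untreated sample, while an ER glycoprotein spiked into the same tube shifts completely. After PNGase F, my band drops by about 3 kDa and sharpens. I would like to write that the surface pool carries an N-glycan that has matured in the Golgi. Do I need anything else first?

Best answer: No, the standard reading holds, and you can write that.

Extra care is needed with a protein like yours when Endo H actually cuts it. The enzyme leaves one GlcNAc behind, and on a membrane protein of this size that 0.2 kDa can hold the band visibly above the PNGase F product. Anyone trying to tell a heavily trimmed glycan from no glycan should therefore run both digests of a sensitive form in adjacent lanes, to learn whether their gel resolves one sugar.

Your band did not move with Endo H, however, and the spiked glycoprotein shows that the enzyme was active in that tube. You have made no one-sugar product, so there is no small gap to interpret. Your conclusion rests on a 3 kDa shift that the gel plainly resolves.

The PNGase F shift establishes that an N-glycan is present, and resistance to Endo H indicates processing in the medial Golgi or beyond. Show your three lanes with the digestion control, and describe the surface pool as Endo H-resistant and Golgi-processed.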